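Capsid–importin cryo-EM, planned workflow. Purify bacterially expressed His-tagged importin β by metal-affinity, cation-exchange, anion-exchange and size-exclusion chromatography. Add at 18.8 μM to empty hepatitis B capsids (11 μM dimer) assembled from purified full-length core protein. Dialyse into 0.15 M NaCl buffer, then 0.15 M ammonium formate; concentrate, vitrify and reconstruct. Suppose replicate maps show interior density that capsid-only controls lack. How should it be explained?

Full-length core protein carries arginine-rich tails that bind nucleic acid avidly, so interior density raises the question of whether bacterial RNA has been packaged. Anything carried by the core protein would also appear in the capsid-only controls. The RNA would therefore have to arrive with the importin, and in quantity.

At 120 dimers per shell, there is roughly 90 nM capsid. Giving each a few thousand nucleotides would take roughly 0.1 mg/mL RNA, against about 1.8 mg/mL importin. Even filling a minority would require contamination of around one percent by mass. That is implausible for an acidic protein taken through four columns, including cation exchange, which retains little nucleic acid, and anion exchange, which generally holds it more tightly than protein. Nucleic acid is not a credible source of this density.

The best explanation is importin β inside the capsids, probably bound to those same tails, which carry nuclear localisation signals and normally lie mostly within the shell. Tails rearranged by binding may contribute some of the signal. Folded importin, at about 97 kDa, is too large for the pores, so its entry suggests that the shells open transiently or partly disassemble and close again during incubation.

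Report the density as importin-dependent and most likely internalised importin β with associated core tails. Expect it to be diffuse, since the enclosed molecules need not share the shell's symmetry.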